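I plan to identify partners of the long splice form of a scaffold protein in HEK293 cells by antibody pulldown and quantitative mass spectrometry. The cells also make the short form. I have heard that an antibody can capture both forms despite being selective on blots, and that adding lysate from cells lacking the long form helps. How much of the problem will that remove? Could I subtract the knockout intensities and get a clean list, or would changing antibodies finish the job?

The knockout removes none of the unwanted capture. It tells you which partners need the long form to be recovered, and I cannot predict what share of your list that will settle. Cross-capture is known for one anti-PKM2 antibody, which brings down PKM1 and IP3 receptors from CHAPS lysates of HeLa cells even without PKM2. That is reason to check yours, because IgG would not expose it.

1. Use a knockout that lacks the long form but retains the short one, and lyse it alongside wild-type cells.
2. Run antibody and equal-mass IgG pulldowns from both. Start with 1 mg of CHAPS lysate in 1 mL and 0.6 µg of antibody on beads, rotated overnight at 4 °C.
3. Measure both forms and the candidates in all eluates and inputs. Distinguish the forms by their unique peptides or with selective blots, and look for the short form in eluates even if it is undetectable in the inputs.
4. Call a partner's recovery dependent on the long form if it exceeds IgG in wild type, vanishes from the knockout pulldown and remains in the knockout input.
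5. Mark any partner that persists above IgG in the knockout as unresolved. It may still associate with the long form.
6. Compare short-form abundance between the inputs.

That last comparison explains why subtraction is unsafe. Losing one isoform can markedly raise the other, which may exaggerate cross-capture, so the knockout intensity need not equal the unwanted contribution in wild type.

For unresolved partners, the first thing to try is another antibody validated by knockout pulldown, although it is not guaranteed to settle them. Run the four pulldowns, skip the subtraction, and credit the long form only with partners whose recovery depends on it.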